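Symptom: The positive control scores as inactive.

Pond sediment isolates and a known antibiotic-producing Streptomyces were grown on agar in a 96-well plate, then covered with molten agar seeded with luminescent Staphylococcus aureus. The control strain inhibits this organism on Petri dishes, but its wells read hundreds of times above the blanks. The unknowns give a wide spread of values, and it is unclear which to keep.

Suspect surviving reporter around the well wall, and image the plate for bright rings. Antibiotics that move poorly through agar can spare these cells, whose light then masks the killing in the centre.

Repeat with the reporter in nutrient broth, adding 100 µL at 5 × 10^5 CFU/mL per well. Measure after 24 and 48 hours in a humid 30°C incubator. Keep isolates reading no higher than the mean of reporter-free blanks plus four of their standard deviations. Do not raise that limit to rescue the control, because nonproducers also dim wells by competing.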